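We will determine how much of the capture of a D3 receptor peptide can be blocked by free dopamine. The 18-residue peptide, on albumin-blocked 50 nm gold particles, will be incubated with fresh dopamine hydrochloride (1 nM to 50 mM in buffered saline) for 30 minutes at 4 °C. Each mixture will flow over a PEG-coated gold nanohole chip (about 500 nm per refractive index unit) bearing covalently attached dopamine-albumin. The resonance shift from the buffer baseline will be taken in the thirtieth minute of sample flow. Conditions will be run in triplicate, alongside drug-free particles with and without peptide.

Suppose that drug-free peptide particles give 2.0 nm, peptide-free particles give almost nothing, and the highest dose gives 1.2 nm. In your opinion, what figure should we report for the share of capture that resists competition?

The tempting calculation is 1.2 divided by 2.0, or 60%, but consider where the dopamine is in the thirtieth minute. Only a tiny fraction can be bound to peptide. The rest is flowing through the sensing field, which responds to dissolved material as well as captured particles. Your baseline is plain buffer, and neither particle control contains drug, so nothing subtracts that contribution.

At 50 mM, dopamine hydrochloride is about 9.5 mg/mL. With a typical refractive increment of roughly 0.2 mL/g, it raises the index by about 0.002. At 500 nm per unit, that gives roughly 1 nm with no capture at all, nearly your whole top-dose signal. PEG cannot prevent this, because nothing needs to stick. The same effect is only about 0.02 nm at 1 mM, so the lower doses are essentially unaffected.

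Dopamine also spends an hour in aerated saline, where it can oxidize to quinones that react with peptide or deposit on the chip. Fresh solution and a cold incubation limit this, and most should still be intact and able to compete. A small deposit could matter to the remaining few tenths of a nanometre, but it isn't needed to explain the bulk of the reading.

I would not report 60%. Subtracting the estimated solution contribution leaves about 0.2 nm, or roughly 10% resistant capture, and the uncertainty in that correction means it cannot be distinguished from zero. Competition is probably nearly complete. For a reportable figure, flow peptide-free particles with each high dopamine concentration, subtract that matched shift, and divide the remainder by 2.0 nm. Also read after returning to buffer, rinsing the drug-free reference identically. I expect about 1 nm to vanish promptly at the top dose, while captured particles largely stay bound.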